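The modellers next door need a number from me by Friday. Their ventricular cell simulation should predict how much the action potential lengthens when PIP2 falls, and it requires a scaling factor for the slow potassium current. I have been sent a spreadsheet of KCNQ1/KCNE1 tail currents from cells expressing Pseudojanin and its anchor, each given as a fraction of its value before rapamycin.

Each fraction comes from a cell that already contained active phosphatase when its reference current was measured. Even unrecruited, Pseudojanin plus anchor can wipe out most of this current, so the model could underestimate prolongation. Not every lab sees this, so I must check.

I will get drug-free pA/pF values, keeping near-silent cells, and matched values for dead enzyme plus anchor. The hidden loss is 1 − (active mean / dead mean). If it is negligible, the fractions are usable against time-matched controls. Otherwise I will send that loss too, warning that the fractions describe only residual current.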